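What do a seaweed pellet and an antibody spot have in common? Adding calcium to a mild seaweed extract brings down a solid that is often weighed as alginate. Other polysaccharides and salts can come down too, so the yield is exaggerated unless the pellet's sugars are analysed.

The S9.6 antibody is used to measure DNA:RNA hybrids, but it also recognises double-stranded RNA. Only signal removed by a hybrid-specific enzyme should count. Each method gathers several things and names them after one.

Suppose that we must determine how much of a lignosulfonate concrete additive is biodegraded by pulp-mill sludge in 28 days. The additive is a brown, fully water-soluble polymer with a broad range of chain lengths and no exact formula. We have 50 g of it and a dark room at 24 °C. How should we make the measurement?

The obvious choice, following dissolved organic carbon (DOC), would also merge different things into one figure that errs upwards.

- The pellet weight or raw spot corresponds to all DOC lost.
- Alginate or hybrid corresponds to carbon biodegraded.
- Other solids or RNA correspond to carbon sorbed on sludge and glass.

A Zahn-Wellens test checks adsorption at 3 hours, yet a soluble polyester can pass and still give misleadingly high removal, probably through sorption of later fragments. Whether lignosulfonate does so needs checking.

Use oxygen uptake as the specific measurement. Prepare replicate sealed bottles with CO₂ traps, blanks, and reference and toxicity controls, at 100–500 mg solids/L and 2.5–4 mg solids per mg test carbon. With no formula, express net uptake against the dose's measured chemical oxygen demand. Measure initial and final DOC in those bottles too. If removal far exceeds uptake, suspect sorption, and report the oxygen figure as biodegradation.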